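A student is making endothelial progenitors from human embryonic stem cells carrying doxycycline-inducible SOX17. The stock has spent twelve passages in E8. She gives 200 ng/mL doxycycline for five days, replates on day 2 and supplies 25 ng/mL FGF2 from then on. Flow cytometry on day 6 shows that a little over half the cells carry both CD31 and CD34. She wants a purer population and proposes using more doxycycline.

**When should middling purity make you suspect the maintenance medium?**

Suspect it when cells enter induction from an albumin-containing medium such as mTeSR1. Limited evidence suggests that several passages in albumin-free E8 beforehand can add roughly 30 percentage points.

**Does that explain her result?**

It does not, because her stock has already spent twelve passages in E8.

**What should she do next?**

She should raise the dose as proposed, since 200 ng/mL is low. She can use at least 500 ng/mL, keep everything else constant and repeat the CD31/CD34 stain.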